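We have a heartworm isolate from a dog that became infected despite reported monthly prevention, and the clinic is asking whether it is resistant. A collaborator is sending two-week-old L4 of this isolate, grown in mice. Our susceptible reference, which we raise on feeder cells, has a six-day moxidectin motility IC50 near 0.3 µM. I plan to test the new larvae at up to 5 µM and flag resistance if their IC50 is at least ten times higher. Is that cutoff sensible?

That comparison could label a fully susceptible isolate resistant. Rearing in mice can by itself raise the moxidectin IC50 a hundredfold or more, probably because cultured larvae are underdeveloped and frail.

First, obtain your reference isolate from mice at the same age. Then take both isolates well beyond 5 µM, using vehicle and 0.3, 3, 10, 30, 60 and 100 µM in identical medium. Even the reference will probably need tens of micromolar. Inspect the upper doses for precipitate beforehand, quote them as nominal, and put the maximum solvent concentration in the controls. Because the rearing effect is only roughly known, include cultured reference larvae and compare their size and moulting too.

For each group, model day-six percentage immotility as bottom + (top − bottom) × C/(IC50 + C), with C as the dose. An estimate lacking a plateau is approximate. If neither isolate reaches 50%, you have two lower bounds and no ratio.

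Tell the clinic that a high paralysis IC50 alone cannot establish resistance. That requires independent evidence, such as treatment efficacy in animals.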